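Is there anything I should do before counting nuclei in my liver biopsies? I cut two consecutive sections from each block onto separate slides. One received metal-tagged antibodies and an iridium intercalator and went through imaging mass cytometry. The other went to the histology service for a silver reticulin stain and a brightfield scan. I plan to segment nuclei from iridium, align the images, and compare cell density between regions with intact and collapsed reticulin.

You can proceed as planned. Silver nitrate applied to an iridium-stained section can create flakes of both metals that masquerade as nuclei, but your stains are on separate slides and never met.

Segment the iridium image as usual and spot-check the masks. Align the reticulin scan using vessels and biopsy edges, transfer the intact and collapsed regions, and divide each region's nuclear count by its tissue area. Keep the comparison at the regional level, because consecutive sections do not contain exactly the same cells.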